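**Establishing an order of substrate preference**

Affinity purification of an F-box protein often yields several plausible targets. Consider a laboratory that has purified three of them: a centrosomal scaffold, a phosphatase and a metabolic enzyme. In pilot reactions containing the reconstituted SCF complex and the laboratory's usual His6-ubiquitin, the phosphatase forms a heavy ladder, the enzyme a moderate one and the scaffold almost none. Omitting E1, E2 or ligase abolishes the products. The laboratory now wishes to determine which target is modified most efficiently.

Measure every candidate with untagged ubiquitin, and withhold judgment on the scaffold until this is done. The cost of a His6 tag on ubiquitin can be severe for one substrate and negligible for the next, so it does not cancel when all tubes share a reagent. Neither omission controls nor the phosphatase's heavy ladder can expose the problem.

1. **Assemble the reactions.** Suitable starting concentrations are 75 µM untagged ubiquitin, 0.2 µM candidate, 170 nM E1, 0.25 µM E2, 50 nM neddylated SCF and 5 mM Mg-ATP. Retain a minus-ligase control.
2. **Collect a time course.** At 30°C, stop portions in SDS sample buffer after roughly 0, 2, 5, 15, 45 and 90 minutes.
3. **Vary the E2.** Run Cdc34 and UbcH5b individually. The former builds K48 chains, while the latter may mostly add single ubiquitins. If UbcH5b is slow, raise it to 1 µM and the ligase to 150 nM.
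4. **Quantify substrate use.** Immunoblot for each candidate and record its unmodified band, U, within the linear range. Plot 1 − U(t)/U(0) and rank the initial ligase-dependent slopes. Ladders detected by different antibodies are not comparable.
5. **Revisit the pilot.** Assay scaffold and phosphatase with equal amounts of tagged and untagged ubiquitin under otherwise identical conditions. A gain confined to the scaffold shows that the pilot was biased. A similar gain in both points to a general fault in the tag or stock. No gain directs attention to E2 choice, folding, ligase binding and priming modifications. A parallel Flag-ubiquitin reaction tests whether another tag also interferes.

The size, prevalence and mechanism of this effect are not established, because the evidence is scant. Any tagged ubiquitin, including Flag, must therefore be checked against untagged for each candidate, whatever its charge. The pilot's ligase-dependent ladders remain valid positives, but regulation in cells requires its own evidence.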